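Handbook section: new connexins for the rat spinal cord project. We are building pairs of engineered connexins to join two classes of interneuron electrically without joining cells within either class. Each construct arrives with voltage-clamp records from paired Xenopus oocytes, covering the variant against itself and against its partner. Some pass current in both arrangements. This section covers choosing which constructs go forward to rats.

1. Keep variants that self-couple in oocytes, because they may show no detectable self-coupling in mammalian cells. Evidence for this is thin and the cause unknown, so test each one.
2. Co-plate HEK293FT populations carrying green or far-red connexin fusions, pairing each variant with itself, its partner, Cx36 and Cx43. Cells internalize docked junctions, so flow cytometry reveals docking as 100 × dual-labelled cells / transfected cells, excluding doublets. Compare about six replicates with known incompatible pairs.
3. Check membrane localization, since failed trafficking mimics selectivity.
4. Dual-patch about ten pairs per condition in cells lacking Cx43 and Cx45, which would otherwise mask added current. Hold at −45 mV and step one cell from −160 to +70 mV. Compare current at the largest voltage difference with untransfected pairs, using rank-sum tests corrected for multiple comparisons.
5. Let these results decide, because the destination is mammalian. Advance if only partners couple and the uncertainty excludes meaningful leakage. Redesign if unwanted coupling persists.
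6. In rats, compare each variant on both sides with the intended pair and untreated animals, because culture cannot guarantee selectivity in tissue.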